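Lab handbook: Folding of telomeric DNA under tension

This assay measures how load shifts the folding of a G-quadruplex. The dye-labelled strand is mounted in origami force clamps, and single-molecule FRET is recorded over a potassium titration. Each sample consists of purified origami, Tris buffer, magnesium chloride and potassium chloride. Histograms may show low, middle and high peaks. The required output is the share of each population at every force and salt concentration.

1. Check the ingredients. Origami measurements can acquire a middle-FRET background when protein is also present. These samples contain no protein, so no fixed-area correction for it applies.

2. Fit one Gaussian per resolved population with all areas free, because each may respond to potassium or force.

3. Divide each area by the summed areas to obtain its share. Include the middle peak, since position alone never justifies exclusion.

4. Inspect the residuals to catch poor fits, then plot the shares. Assign structures cautiously, because a peak alone does not identify a fold.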